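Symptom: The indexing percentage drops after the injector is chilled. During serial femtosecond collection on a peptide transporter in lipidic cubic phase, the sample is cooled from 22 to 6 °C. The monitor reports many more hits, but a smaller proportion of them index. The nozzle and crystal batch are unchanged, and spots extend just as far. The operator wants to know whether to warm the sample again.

Action: Multiply hit fraction by indexed fraction at each temperature, and stay cold if the product is higher. Indexing percentage alone misleads. Chilled lipid that remains cubic can stiffen, emerge thicker and pile up under the pulses instead of detaching. The beam crosses more material, so hits can roughly double, usually outweighing losses from overlapping patterns. This explanation rests on limited evidence, so compare stream widths with the beam on and inspect unindexed hits for multiple lattices. It does not apply if sharp wide-angle rings reveal ice or crystallized lipid.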